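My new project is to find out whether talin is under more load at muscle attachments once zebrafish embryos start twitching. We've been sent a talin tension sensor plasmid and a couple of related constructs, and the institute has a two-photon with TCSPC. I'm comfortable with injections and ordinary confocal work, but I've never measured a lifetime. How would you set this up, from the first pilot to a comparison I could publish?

I'd first establish that the sensor's lifetime responds to force at the myotome boundaries, then compare normal and paralysed siblings of the same age. That separates twitching from maturation.

1. Sequence the plasmids. You want the internal sensor, a donor-only version and a zero-force control, ideally with the module at talin's C terminus. Check the module's force range, since it only reports changes within that window.

2. Learn the instrument on donor-only embryos with the facility's help. Start near 860 nm for mTFP1 or 950 nm for YPet, at 80 MHz. Record the instrument response using second harmonic light from urea crystals, and measure a standard such as fluorescein each session.

3. Pilot mosaic expression with a muscle promoter, injecting about 25 pg each of Tol2 plasmid and transposase mRNA if the backbone allows. Look for attachment labelling and normal fibres. Stable lines take months but give more even expression.

4. Twitching starts around 17 hours, so try 16, 20 and 26 hours at 28.5 °C, always at the same somites. Mount in 1% low-melting agarose. Tricaine stops twitches, so brief anaesthesia lets you measure sustained load, whereas load during a twitch requires gating photons to movement.

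5. Collect at least several thousand photons per attachment, keeping peak count rates to a few percent of the laser rate. Check for bleaching and measure uninjected embryos for background. Pool each attachment's photons and use one fitting model throughout. Autofluorescence shortens the mean, so if it's appreciable, fix its fast lifetime from a whole-field fit and report only the sensor component. Longer donor lifetime suggests more load.

6. Block twitching from before onset with tricaine or alpha-bungarotoxin mRNA, and use para-aminoblebbistatin to test myosin dependence, which should shorten the sensor's lifetime. Treat the controls identically. Donor-only should read longest, and the zero-force control should localise like the sensor, read shortest and stay steady across somites and treatments. Occasionally a truncated control reads longer than a working sensor, in which case compare the sensor with itself across conditions.

7. For publication, test intermolecular FRET by coexpressing donor-only and acceptor-only talin, and ideally show rescue of a talin mutant. Analyse blind, with embryos as replicates. Start with 10 to 15 per group across three clutches, adjusting for pilot variance, as the effect may be only 100 ps or less.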